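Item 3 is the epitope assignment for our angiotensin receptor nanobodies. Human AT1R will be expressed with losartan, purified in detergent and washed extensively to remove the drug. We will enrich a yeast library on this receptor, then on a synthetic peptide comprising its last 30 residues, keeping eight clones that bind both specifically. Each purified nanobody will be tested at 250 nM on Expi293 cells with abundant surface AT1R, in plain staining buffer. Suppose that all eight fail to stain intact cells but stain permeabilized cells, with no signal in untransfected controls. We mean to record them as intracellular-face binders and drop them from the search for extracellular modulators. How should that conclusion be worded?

A failure to stain is weak evidence by itself, so it helps to ask what else could keep a nanobody off an intact cell. One possibility is receptor shape. AT1R made with losartan might retain some drug despite washing, and a nanobody that needs the drug-bound shape could miss the empty receptor in plain buffer. That would matter if purified receptor were the only selection target. These clones, however, must also bind a synthetic peptide specifically, and that peptide has no drug pocket or extracellular loops.

The peptide therefore tells us where they bind. AT1R has its amino terminus outside the cell and its carboxyl terminus inside, so the last 30 residues belong to the cytoplasmic tail. An antibody fragment recognizing them should fail on intact cells and succeed once the membrane is opened, exactly the pattern supposed here.

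Could 250 nM simply be too little, or could the receptor be stuck inside the cells? The same concentration stains permeabilized cells, and surface receptor is abundant, so neither is a persuasive explanation. Permeabilization can expose sticky cellular material, but the blank untransfected controls show that the signal depends on AT1R. It can also expose immature receptor with an otherwise hidden extracellular epitope, yet that would not explain binding to the tail peptide.

The wording need only stay within what was measured. The results locate binding to a stretch of sequence, without identifying contact residues or showing any effect on signalling.

Record them as follows: "All eight nanobodies bind the cytoplasmic C-terminal tail of AT1R, within its last 30 residues, as shown by specific peptide binding and receptor-dependent staining only after permeabilization." Given those results, I would be very confident in the assignment. Drop them from the extracellular modulator search without further testing.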